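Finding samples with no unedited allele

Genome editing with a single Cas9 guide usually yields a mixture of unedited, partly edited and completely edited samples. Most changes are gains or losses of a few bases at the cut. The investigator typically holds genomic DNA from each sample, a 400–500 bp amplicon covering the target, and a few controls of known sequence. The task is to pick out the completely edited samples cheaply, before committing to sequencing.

The usual approach is to reamplify with a primer ending over the intact cut site and treat any band as wild type. Its flaw is that Taq, in standard 1.5 mM MgCl₂, can tolerate one-base indels and even three-base deletions. Complete mutants are then overlooked.

Two variables should be tested together on wild type and known small-indel mutants. The first is annealing temperature. A gradient in ordinary master mix may reveal a selective setting at 16–30 cycles. Success is inconsistent across laboratories, so each primer pair needs its own check.

The second is magnesium. Starting from magnesium-free buffer, prepare reactions at 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM, keeping dNTPs and template constant. Run 40–45 cycles, annealing near or above the Tm. Choose a concentration just above the point of wild-type failure, where three replicates succeed and mutants yield nothing. This generally lies around 0.8–1.0 mM, and a 0.1 mM shift can ruin it. Roughly 1% wild type can remain detectable, which a dilution series should confirm.

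Samples with a first-round product but no selective band go forward to sequencing. Indels outside the five bases preceding the PAM may still read as wild type.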